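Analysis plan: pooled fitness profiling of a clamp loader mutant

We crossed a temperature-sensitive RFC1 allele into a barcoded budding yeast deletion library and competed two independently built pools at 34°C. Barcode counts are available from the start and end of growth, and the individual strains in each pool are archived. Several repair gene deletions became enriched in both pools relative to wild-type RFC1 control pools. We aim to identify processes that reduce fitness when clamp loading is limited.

Reading enrichment directly as pathway rescue would misclassify any strain that has regained Rfc1. A barcode identifies a deletion but reveals nothing about other mutations in the cell. Replication defects can both generate and select suppressors, even during permissive growth, so replicate pools can agree for the wrong reason.

1. Protein measurement will precede all interpretation. We will grow wild type, the single mutant and the archived isolates behind each hit at 25°C, then shift them to restrictive temperature. A pilot time course will establish when the single mutant's Rfc1 is depleted. We will harvest at that point and immunoblot with a loading control.

2. Each isolate's normalized signal will be compared with the single mutant's. Hits with recovered Rfc1 will be reported as associated with restored protein. They will support no pathway claim, because these cells no longer have the shortage under study.

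3. For remaining hits, we will delete a second gene dedicated to the same pathway, such as RAD2 for nucleotide excision repair. RAD1 and RAD10 are unsuitable because they also act in recombination. Unchanged growth will count against the pathway.

4. We will dissect fresh tetrads for key hits and for expected lethal combinations that scored as neutral, since suppression can conceal these too. Rare survivors will be blotted. An Rfc1 degron will provide an independent test.

5. Before attributing anything to a suppressor, we will backcross, reintroduce the deleted gene and sequence the conditional allele. A deletion could itself raise Rfc1 abundance. The frequency of suppression is unknown, so we will check hits individually.

A pathway role will be proposed when Rfc1 remains low, a second deletion agrees, and rescue segregates with the deletion and is reversed by complementation. Low protein alone cannot exclude restored activity or bypass. If the pilot shows that the mutant protein is stable, classification will rest on the genetic tests.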